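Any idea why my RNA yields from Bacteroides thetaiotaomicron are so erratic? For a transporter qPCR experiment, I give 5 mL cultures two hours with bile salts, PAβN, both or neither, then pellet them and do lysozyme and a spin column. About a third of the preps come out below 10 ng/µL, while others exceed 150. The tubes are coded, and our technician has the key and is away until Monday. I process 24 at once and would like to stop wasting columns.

The pattern makes me suspect that bile salts plus PAβN is killing the cells, since PAβN weakens both efflux and the outer membrane. That group is a quarter of your tubes, close to your failure rate, though you need the key to confirm it.

Save your columns until Monday and keep any waiting pellets at −80 °C. For now, compare yields with processing order and any recorded ODs or pellet sizes. If the key shows that failures follow treatment, check OD and viable counts before and after exposure, then reduce the doses or treat for only 20 to 30 minutes. Dying cells would give misleading expression data even with enough RNA.

If the late tubes are worst, RNA is probably degrading while you handle all 24. Harvest directly into a stabiliser such as RNAprotect and process eight at a time, spreading treatments across batches.

Randomly scattered failures suggest lost pellets or uneven lysis. Remove supernatants by pipette, load equal cell numbers within the column's limit, resuspend fully and add proteinase K with the lysozyme. If that fails, switch to bead beating in TRIzol.

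Pilot the changes with two cultures per condition, and read the OD at harvest. A falling OD or a tiny, slimy pellet warns you of lysis before you spend a column.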